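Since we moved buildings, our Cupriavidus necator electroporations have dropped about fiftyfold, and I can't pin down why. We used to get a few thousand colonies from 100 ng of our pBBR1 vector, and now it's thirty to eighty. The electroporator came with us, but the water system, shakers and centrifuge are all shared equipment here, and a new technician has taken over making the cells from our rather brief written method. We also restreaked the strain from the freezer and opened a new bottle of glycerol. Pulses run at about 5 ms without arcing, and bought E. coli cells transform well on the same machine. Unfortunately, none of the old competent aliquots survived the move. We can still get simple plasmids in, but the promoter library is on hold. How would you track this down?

I'd look first at how the cells are being made, because a brief method leaves out the habits that matter. Your time constants and E. coli results largely clear the machine and salt carryover. The likeliest faults are harvesting too late, losing cells from loose pellets, or letting them warm up. Next come different growth or spin conditions on the shared equipment, then the restreaked colony, and finally the water or glycerol.

Have whoever used to make the cells work beside the technician, splitting one culture and using the same reagents and a trusted plasmid prep. Harvest at OD600 0.4 to 0.6, keep everything ice-cold, concentrate about 100-fold, and recover for two hours at 30°C. Record the final OD, plate dilutions without antibiotic, and test both fresh and frozen cells.

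If only one prep works, the difference is handling. Low viable counts point to cell loss or damage, while normal counts point to poor competence. If both fail, measure the shaker's actual temperature and check that the spin matches the old one in g, since rpm doesn't transfer between rotors. Then compare a fresh streak from the oldest stock, bought ultrapure water and different glycerol, changing one thing per prep.

If the library can't wait, mobilize it from E. coli S17-1, provided your pBBR1 retains its mob region.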